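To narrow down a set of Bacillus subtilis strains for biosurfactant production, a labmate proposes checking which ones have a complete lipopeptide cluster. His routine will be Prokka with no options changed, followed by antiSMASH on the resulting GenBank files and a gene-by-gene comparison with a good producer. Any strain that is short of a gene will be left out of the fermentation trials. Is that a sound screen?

Annotating first is the normal routine, but it can reject a complete cluster. Left at its defaults, Prokka erases a gene that overlaps a predicted tRNA, even an antisense one, and antiSMASH then displays the cluster without it. The gene is in the DNA whether the tRNA is genuine or not. He should submit raw assemblies for every candidate and the reference producer, letting antiSMASH find genes with `--genefinding-tool prodigal`, and compare proteins and gene order. He should exclude a strain only if tblastn confirms that the gene is gone.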